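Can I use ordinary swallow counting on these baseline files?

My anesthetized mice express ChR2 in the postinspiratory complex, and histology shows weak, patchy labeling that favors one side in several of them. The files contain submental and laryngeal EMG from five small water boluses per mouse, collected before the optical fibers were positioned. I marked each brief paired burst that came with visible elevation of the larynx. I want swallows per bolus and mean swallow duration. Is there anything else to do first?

Ordinary counting is right for these files.

Weak, uneven expression matters when you use light to drive the postinspiratory complex. Partial recruitment can then activate both muscle groups in a way that resembles swallowing, except that the laryngeal peak comes first and the activity is contained within the pulse and stretches with it. Those responses have to be scored separately.

Your recordings were made before the fibers were in place, and the stimulus was water. Water triggers swallowing through the normal sensory pathway, which does not rely on how many neurons carry ChR2 or which side they occupy. The patchy labeling therefore gives you no reason to doubt these events or set those mice aside.

Count the swallows you marked and divide by the five boluses. Measure each duration from the start to the end of the paired activity, using the same onset and offset criteria throughout. Average within each mouse before summarizing the group, so that animals that swallow more often do not dominate the duration estimate.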